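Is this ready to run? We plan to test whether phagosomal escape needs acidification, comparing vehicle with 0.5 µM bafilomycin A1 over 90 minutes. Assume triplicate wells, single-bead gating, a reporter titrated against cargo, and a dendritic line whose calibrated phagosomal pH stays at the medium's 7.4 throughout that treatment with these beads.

I hesitate whenever a disabled protein stands for a missing one, because a remnant can do much of the job. A fly mutant long thought to lack the Draper receptor still makes some, which probably explains its nearly normal pruning of neurons. With bafilomycin, lingering acidification may keep escape going and make pH look irrelevant. Labs disagree about this, which is why it needs checking in one's own cells.

Your calibration is that check. It covers the same dose, beads and duration, and leaves no pH drop to trigger escape. Go ahead as planned. If escape is unchanged, conclude that acidification is dispensable within your assay's sensitivity.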